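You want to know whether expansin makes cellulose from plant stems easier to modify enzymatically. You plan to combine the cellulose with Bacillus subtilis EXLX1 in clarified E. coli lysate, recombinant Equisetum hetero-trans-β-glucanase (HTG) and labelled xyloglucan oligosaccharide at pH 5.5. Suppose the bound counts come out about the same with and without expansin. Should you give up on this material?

Calling the cellulose unresponsive or the expansin dead would be premature. On stem celluloses, as on paper, stimulation nearly or wholly disappears at HTG's pH 5.5 optimum, for an unknown reason. It is moderate at 6–6.8 and peaks at 4.5.

Repeat with the complete mixture at pH 4.5. Include bovine serum albumin throughout, and compare against matched empty-vector lysate so that general protein and lysate effects are accounted for. Subtract inactive-HTG blanks, and judge the material responsive when the ratio of expansin counts to control counts reproducibly exceeds 1.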